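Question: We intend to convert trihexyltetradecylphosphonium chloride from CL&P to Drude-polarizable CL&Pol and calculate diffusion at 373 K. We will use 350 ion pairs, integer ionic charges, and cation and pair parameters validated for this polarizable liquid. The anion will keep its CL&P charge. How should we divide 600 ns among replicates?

Best answer: Carrying an anion's charges into a polarizable model can undermine every replicate at once. With tetracyanoborate, CHELPG charges cause clustering and diffusion some four to seven times too slow, calling for atomic dipole moment corrected Hirshfeld charges and Lennard-Jones scaling of cation–anion pairs only. Probably the exterior fit misassigns charge among buried atoms, and induced dipoles amplify the error.

That requires several atoms to share the charge. Chloride has one, which carries −1 under either scheme, so keep it as planned.

Start with three independently equilibrated runs of 200 ns. Fit each mean squared displacement where it is linear in time, and report the mean diffusion coefficient with its standard error across runs.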